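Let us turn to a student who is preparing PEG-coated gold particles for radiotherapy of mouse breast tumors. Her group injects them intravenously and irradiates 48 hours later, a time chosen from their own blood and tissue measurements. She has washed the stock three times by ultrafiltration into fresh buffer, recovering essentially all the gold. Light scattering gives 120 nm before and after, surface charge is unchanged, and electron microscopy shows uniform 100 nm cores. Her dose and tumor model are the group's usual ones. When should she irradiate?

A hasty answer would be that ultrafiltration invalidates the schedule, and that answer would cost dozens of mice for little information.

Think about when washing does threaten the timing. For intravenous particles around 6–8 nm, passage through the kidney's filter depends steeply on diameter. Lose the smallest members of that population and the remainder may circulate much longer, while light scattering, dominated by the largest, reports no change. In that setting you would size by Taylor dispersion and collect a new time course, looking for low blood levels alongside high tumor levels.

Now look at her diameter. At 120 nm, these particles are at least fifteen times the filtration threshold, and microscopy confirms that the cores themselves are large. They could not pass into urine before washing, and a nanometer or two either way will not alter that. They leave the blood mainly through the liver and spleen, and her routine checks give no hint of aggregation or an altered surface.

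So she records the wash, injects the normal dose and irradiates at 48 hours.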